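Why should the same conditions give two answers? I've been reading about primate retinal cells whose responses to weak flashes in darkness can be larger after exposure to light. The light probably loosens a brake in the circuit, and returning to darkness needn't promptly restore it.

Then there is yeast's ADH2 promoter, strong in cells raised on ethanol but weak in minimal-medium cultures that reach ethanol by exhausting glucose, possibly because protein synthesis is limited by then. Both outcomes depend on the route taken.

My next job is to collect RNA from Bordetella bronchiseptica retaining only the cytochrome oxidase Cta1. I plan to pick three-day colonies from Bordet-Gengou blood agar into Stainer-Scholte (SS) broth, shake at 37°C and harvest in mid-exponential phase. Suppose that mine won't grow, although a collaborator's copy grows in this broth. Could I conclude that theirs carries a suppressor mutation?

I would be comparing cultures without knowing that they arrived by the same route, when earlier surroundings can leave lasting effects. My plate is the counterpart of the light or the glucose, though I can't claim a common mechanism. I could end up rejecting a perfectly good strain.

This mutant is known to fail in SS broth directly from blood agar, yet grow much like wild type after SS agar. The cause is unknown, with no secondary mutation found to explain it. I'll ask which plates they use, restreak mine on SS agar with the broth's supplement for two to three days, and start my RNA cultures from those colonies. Any claim of a suppressor must wait for sequencing against the parent.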